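Four hours after stimulation, T cells with a sensitive receptor carry more of the activation marker CD69 than cells with a weak one. By morning both can be near the maximum, and the receptors appear equivalent.

Something comparable happens when a drug stops cells from making protein. Certain genes are induced poorly at first, but their RNA later catches up, probably because of stress responses and lost feedback. They then seem never to have needed new protein. In each case, time conceals an early gap.

**Exercise**

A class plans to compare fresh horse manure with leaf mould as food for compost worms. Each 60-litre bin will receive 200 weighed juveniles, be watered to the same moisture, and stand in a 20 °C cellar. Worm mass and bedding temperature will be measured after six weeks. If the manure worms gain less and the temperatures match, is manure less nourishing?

**Solution**

The design leaves a long interval unsampled, during which conditions can diverge and reunite. The two beddings correspond to the two receptors, and week six to the morning reading. Fresh manure may heat early and then cool, so the class could overlook heat stress and blame the diet. Unlike the transcripts, the bins would converge mainly by losing heat.

The conclusion is therefore unsupported. Black soldier fly substrates self-heat on separate schedules, with mid-trial gaps above 20 °C that can vanish by harvest. Whether these worm bins do likewise needs checking. Measure core and edge temperatures daily from filling, and note where the worms gather. Compare peak height and duration, and if the curves differ, attribute growth jointly to the food and the conditions it produced.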